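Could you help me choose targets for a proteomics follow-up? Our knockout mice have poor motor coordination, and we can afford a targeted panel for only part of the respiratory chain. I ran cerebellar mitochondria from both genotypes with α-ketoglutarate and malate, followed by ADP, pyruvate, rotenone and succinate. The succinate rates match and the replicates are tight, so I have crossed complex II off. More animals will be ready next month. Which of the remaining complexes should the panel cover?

Put complex II back among the candidates, and use next month's animals to test it before ordering the panel.

Your succinate rates were measured with α-ketoglutarate still in the chamber. Through aspartate aminotransferase, it favours formation of oxaloacetate, a strong inhibitor of succinate dehydrogenase, and rotenone does not block that reaction. Glutamate drives it the other way. Brain mitochondria can lose roughly 40% or more of their succinate rate in your mixture, and a genotype gap of around a fifth can disappear. Tight replicates cannot rule this out.

1. Begin each run with 10 mM glutamate and 2 mM malate, with no α-ketoglutarate. This is the change that matters most.
2. Add 2 mM ADP and 10 mM pyruvate, and read the complex I-linked rate.
3. Add about 1.5 µM rotenone and then 10 mM succinate, and read the plateau. Titrate both to check that they suffice.
4. Finish with atractyloside for the non-phosphorylating rate.
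5. Run your old mixture separately on each preparation. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the genotype gap depends on the mixture. This check matters because the evidence is limited and oxaloacetate's role is inferred. Do not apply one correction factor to the old data, since the genotypes may be suppressed unequally.
6. Confirm with another glutamate protocol, such as adding succinate ahead of rotenone.

Compare absolute rates as well as respiratory control ratios, which can stay level when both rates fall. If succinate respiration is lower, complex I-linked and complex IV rates are unchanged, and the ratio of complex I-linked to complex II-linked respiration rises, give complex II priority and assay the enzyme directly. If the genotypes still match with glutamate, you have reasonable grounds to spend the panel elsewhere.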